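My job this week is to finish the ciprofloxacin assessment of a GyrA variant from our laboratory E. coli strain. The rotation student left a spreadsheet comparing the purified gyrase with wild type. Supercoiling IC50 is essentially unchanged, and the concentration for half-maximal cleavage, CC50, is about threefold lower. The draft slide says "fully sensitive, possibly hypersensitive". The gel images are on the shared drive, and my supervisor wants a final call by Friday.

I cannot approve that slide until I know how much DNA was broken. CC50 only locates the middle of each enzyme's own curve. If the variant barely traps cleavage complexes, it could be resistant and still give both these numbers.

I will check the gels for saturation, matched enzyme and DNA, and comparable drug-free activity. Then I will quantify linear plasmid as a percentage of input, without rescaling, and fit cleavage = baseline + A × c^h / (CC50^h + c^h). Here c is drug concentration, h is the Hill slope, and each enzyme gets its own drug-free baseline.

The deciding number is the ratio of net heights, A(variant)/A(wild type), with replicate uncertainty. If height and potency hold, I will say sensitive. A drop of around fivefold or more would support resistance and make that low CC50 doubtful. No cutoff is validated, so I will call a smaller loss partial.

For now the slide reads "potency retained, classification undetermined". I will suggest checking otherwise identical strains, although sensitive topoisomerase IV could mask resistance.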